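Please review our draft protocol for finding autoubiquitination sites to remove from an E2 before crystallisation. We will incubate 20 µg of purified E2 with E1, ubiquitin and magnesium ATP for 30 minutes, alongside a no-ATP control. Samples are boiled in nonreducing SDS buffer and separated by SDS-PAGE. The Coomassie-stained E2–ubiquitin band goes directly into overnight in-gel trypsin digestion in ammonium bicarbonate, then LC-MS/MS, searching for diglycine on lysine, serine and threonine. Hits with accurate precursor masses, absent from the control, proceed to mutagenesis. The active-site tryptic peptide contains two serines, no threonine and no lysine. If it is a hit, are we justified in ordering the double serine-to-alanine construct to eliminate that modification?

Your reaction first puts ubiquitin on the E2's catalytic cysteine as a thioester, which is its normal intermediate. Some may then move to lysine, serine or threonine, but after 30 minutes with E1 and ATP, much of the conjugate is likely still to be on cysteine. Boiling without reductant does not reliably remove it, and it runs at essentially the same position as the other monoubiquitinated forms, so it will be in the band you cut.

That band goes into trypsin without reduction or alkylation. Trypsin leaves ubiquitin's terminal diglycine on whichever residue carried it, including cysteine. Overnight incubation in bicarbonate will hydrolyse some thioester, but you cannot count on complete loss. The diglycine could also migrate to the peptide's newly exposed amino terminus, forming a stable amide.

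Either product adds 114.043 Da to the active-site peptide, exactly as serine modification would. Your search allows neither, and with no lysine or threonine available, it can only assign that mass to a serine. Accurate precursor mass excludes many wrong identities but cannot distinguish these isomers. The no-ATP control removes background, but the thioester also requires ATP. Ordinary charged E2 could therefore pass both of your criteria.

Serine ubiquitination is chemically possible, but this hit would not establish it. You would risk altering two residues beside the active site of your crystallisation construct while leaving the modification intact, so you would not yet be justified in ordering it.

Instead, treat the sample with DTT before the gel, which cleaves thioesters while largely sparing oxyesters, and digest whatever conjugate remains. Then search with cysteine and amino-terminal diglycine also allowed, requiring fragment ions that place the modification on serine. Order the mutant only if a serine site survives both steps.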